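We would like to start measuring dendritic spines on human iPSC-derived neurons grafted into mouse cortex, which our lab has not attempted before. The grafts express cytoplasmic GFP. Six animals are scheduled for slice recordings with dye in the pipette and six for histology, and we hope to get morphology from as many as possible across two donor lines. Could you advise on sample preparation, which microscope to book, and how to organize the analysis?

I would use GFP in the six perfused animals as your main dataset and analyze dye fills separately, because slicing and patching can alter spines. If grafts are bilateral or large enough, immediately fix a portion from each recording animal so all twelve contribute unpatched cells.

1. Allocate three animals per line to each arm and match graft age. Human neurons mature over months, so expect many filopodia early on.
2. Perfuse with 4% paraformaldehyde, postfix overnight and cut 80 to 100 µm vibratome sections. Stain for GFP and human nuclear antigen.
3. For recordings, include 0.2% biocytin, fix promptly and detect with far-red streptavidin.
4. Book a confocal with a 63x/1.4 oil objective, using roughly 70 nm pixels and 0.2 µm steps. A glycerol objective is better deep in thick slices.
5. Sample eight to ten neurons per animal, with two or three 30 to 50 µm segments at a consistent distance from the soma.
6. Count blind in 3D, scoring filopodia separately. Report animal means by line and preparation, treating differences between two lines as descriptive.

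Pilot one animal first, since graft cores are often too crowded to trace. Isolated cells at the edge usually work. Otherwise, inject dye into cells in lightly fixed slices, or label future grafts sparsely.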